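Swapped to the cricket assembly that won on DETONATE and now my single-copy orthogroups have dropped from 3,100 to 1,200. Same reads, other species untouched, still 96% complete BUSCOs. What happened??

Most likely the new assembly has more isoforms or allelic copies per gene. These look like paralogues, so their orthogroups stop counting as single-copy. DETONATE's RSEM-EVAL score tends to reward completeness and tolerate heavy duplication, and BUSCO's complete figure includes duplicates, so neither headline would warn you.

Compare duplicated BUSCO percentages between the assemblies. If that jumped, keep the longest protein per gene and rerun the orthology search. Check that any existing isoform filter still recognises the new headers.

If duplication stays high, or you have no gene IDs, collapse the proteins with CD-HIT at about 98% identity or use EvidentialGene. Should that still leave you well short of 3,100, the old assembly is a perfectly defensible choice for this job.

TransRate tends to favour leaner assemblies and can reverse DETONATE's ranking. This varies between datasets, so run both, then choose on complete and duplicated BUSCOs.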